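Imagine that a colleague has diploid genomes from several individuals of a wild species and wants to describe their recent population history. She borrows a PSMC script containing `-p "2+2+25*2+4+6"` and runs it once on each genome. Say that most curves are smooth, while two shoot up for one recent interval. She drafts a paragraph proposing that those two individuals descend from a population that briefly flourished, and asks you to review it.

Whether a PSMC curve has an extreme one-interval peak can depend on how its first time intervals are grouped. The draft rests on one grouping, so it cannot yet support its claim.

Her script already splits the first interval, the customary remedy for false spikes, but that does not authenticate these two. Some spikes withstand splitting, and there is a species in which splitting is known to put spikes into previously smooth curves. She should find out how her own genomes respond.

Ask her to rerun every individual with the unsplit `"4+25*2+4+6"` and with `"1+1+1+1+25*2+4+6"`, on identical inputs and settings, and superimpose the three results. Smooth, matching curves call for the default. For genomes whose peaks vary, she can display the curve least affected by isolated peaks, leaving broad rises alone, provided she documents the choices and shows the alternatives. Any claimed difference between individuals must also be visible under a common pattern.

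If the two peaks persist, she should check data quality and seek another method's support before interpreting them. If they come and go, she should delete the paragraph.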